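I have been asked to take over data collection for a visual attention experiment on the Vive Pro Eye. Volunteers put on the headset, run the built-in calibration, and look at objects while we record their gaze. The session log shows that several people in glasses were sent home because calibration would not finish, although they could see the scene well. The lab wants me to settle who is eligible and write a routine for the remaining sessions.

Before I restrict eligibility, I need to rule out the fitting. Frames can push the headset's bottom rubber flaps against its lenses, covering the infrared illuminators. The picture may still look fine, so those volunteers' reports settle nothing.

My main rule will be to fold the flaps down, away from the lenses, while easing the headset over the glasses. I will check that they stayed down at every fitting. Fog also interferes, so I will warm the headset first. There is no established duration, so I will confirm that both sets of lenses stay clear when worn.

Then I will calibrate with the glasses on. After a failure, I will remove the headset, inspect flaps and fog, refit, and retry. The volunteer's own contacts come next.

I expect most people to calibrate, though these fixes rest on informal observation, and reflections or frames may defeat some. Logging each retry will show what helps here.

Glasses will still reduce accuracy and precision, so I will validate each eye on head-fixed targets spanning our stimuli.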